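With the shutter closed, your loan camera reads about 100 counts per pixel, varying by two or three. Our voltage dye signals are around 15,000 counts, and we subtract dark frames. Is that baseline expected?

Yes, that is normal. The camera adds a deliberate offset, commonly about 100 counts, so that read noise is not clipped at zero. A variation of two or three counts is consistent with ordinary read noise and is negligible beside the photon shot noise on a 15,000-count signal.

Your dark subtraction already removes the offset, so you can carry on as you are. If you don't already, average 50 to 100 dark frames taken at the same exposure, gain, binning, readout mode and sensor temperature as your data, and retake them when those settings change. Subtract in floating point so that slightly negative background values are preserved.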